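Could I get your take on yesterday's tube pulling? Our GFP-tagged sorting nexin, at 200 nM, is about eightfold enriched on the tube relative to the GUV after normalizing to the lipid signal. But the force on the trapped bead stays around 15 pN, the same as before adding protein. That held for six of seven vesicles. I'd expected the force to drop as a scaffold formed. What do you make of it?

My best bet is that your protein is sensing curvature at a coverage too low to form a scaffold. Enrichment is a ratio, so eightfold over a sparsely covered GUV can still mean a sparsely covered tube. Sorting is typically strongest at low density, where the force barely changes, and six of seven vesicles suggests a real result.

I'd work through it in this order:

1. Check coverage. Calibrate GFP intensity against a fluorescent lipid standard to get absolute density, then titrate toward 1 to 2 µM. A force drop with increasing coverage would support this reading.
2. Check tension. Force scales with its square root, so a rise could mask a protein effect. Hold aspiration pressure fixed, match osmolarities, and limit evaporation.
3. Check timing and the trap. Assembly can take minutes, so wait for fluorescence to plateau, and confirm that a tension step changes the force as expected.

The quickest discriminator is to step the tension and follow tube radius through lipid fluorescence. A sparsely coated tube narrows as tension rises, whereas a scaffold holds a nearly fixed radius. Yesterday's images may help too, since partial scaffolds can appear as bright patches with little force change.

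If micromolar protein still does nothing, try more of its preferred phosphoinositide or mostly untagged protein, since GFP can hinder packing. Some sorting nexins also need a partner, and those without a BAR domain may never scaffold.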